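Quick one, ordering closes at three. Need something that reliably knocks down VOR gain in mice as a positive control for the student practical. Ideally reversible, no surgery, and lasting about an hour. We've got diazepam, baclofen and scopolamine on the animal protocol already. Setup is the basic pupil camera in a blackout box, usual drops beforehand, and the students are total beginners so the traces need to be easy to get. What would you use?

I'd use diazepam, so you shouldn't need to order another drug. Benzodiazepines depress the VOR, the effect is reversible, and the duration roughly suits a practical. Start at about 1 mg/kg intraperitoneally, going to 2 mg/kg if needed and your protocol allows. Treat those as pilot doses, since the size of the drop will depend on your strain and stimulus.

Scopolamine also lowers gain, but it dilates the pupil and opposes the usual pilocarpine or physostigmine drops, leaving beginners with a pupil that disappears behind the lids. Adding brimonidine/timolol drops (Combigan) to pilocarpine in every group can keep it trackable by weakening the dilator, but that means another order, protocol cover and a pilot. Baclofen is the second choice, but its best established effect is on velocity storage, so it may show less clearly in a simple gain measurement.

Use pigmented mice that already have headposts and are used to restraint. Give the drops as usual, calibrate, and record a baseline in darkness at 0.5 to 1 Hz and about 5 to 10 degrees either side. Inject, wait 10 to 15 minutes, and repeat in blocks of 30 to 60 seconds. Have one group inject vehicle, since gain can also drift down as mice settle.

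The main snag is sedation, as drooping lids hide the pupil. Make the same brief noise before every block, and lower the dose if the eyes keep closing. Keep the mice warm afterwards until they are walking normally. Try the whole sequence on two or three animals beforehand, checking that the effect lasts your hour, and save those traces for any group whose recording fails.

If diazepam proves inconsistent, fix a lit, striped surround to the table so that it turns with the mouse. This reduces the eye response immediately and reversibly, although it demonstrates visual suppression rather than a weaker reflex in darkness.

Before three, just check that you have enough in-date diazepam, drops and matching vehicle. Diazepam can precipitate when diluted in saline, so ask your vet or pharmacy which diluent suits your formulation and order that if necessary.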